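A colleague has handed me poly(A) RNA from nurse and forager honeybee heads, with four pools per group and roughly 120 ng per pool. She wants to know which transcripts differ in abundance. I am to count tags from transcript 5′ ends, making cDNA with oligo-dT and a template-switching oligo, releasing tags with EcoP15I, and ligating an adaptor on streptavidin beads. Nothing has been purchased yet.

The obvious choice is a biotinylated switching oligo and cheap, plain oligo-dT, so that only 5′ ends stick. However, the plain primer can give rise to unwanted products bearing its sequence, and I have enough RNA for just one attempt per pool. I will request 5′ biotin-TEG on both oligos to discourage those products.

This means that 3′ ends will stick too. I can accept that because PCR provides a second selection: one primer matches the ligated adaptor, and the other matches a handle that I will place only on the switching oligo. With a shared handle, or with beads as my only selection, I could not count on the benefit.

I will use each oligo at about 1.2 µM, hydrolyze the RNA after reverse transcription, and retain both modifications during about three initial cycles. Digestion, capture and ligation come next, then about twelve cycles and gel purification.

The supporting evidence is sparse, so I will tally primer matches on both strands in untrimmed pilot reads. For the bee comparison, I will report tags per million without adjusting for length, and rely mainly on fold changes checked by qRT-PCR.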